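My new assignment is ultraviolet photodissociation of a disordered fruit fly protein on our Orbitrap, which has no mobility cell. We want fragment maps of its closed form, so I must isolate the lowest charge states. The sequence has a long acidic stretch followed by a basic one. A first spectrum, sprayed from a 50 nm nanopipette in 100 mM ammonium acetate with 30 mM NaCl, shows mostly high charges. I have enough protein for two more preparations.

The analyser is different, but the chain's shape is still set in the pipette. Adding up I = ½Σcᵢzᵢ² over ion concentrations and charges gives 130 mM, probably enough to weaken the attraction between those stretches. Open chains take more charge, and attached sodium will not rescue them. Removing only NaCl leaves most of the screening, so I will try 20 mM ammonium acetate alone. Few data support this, so I will check at fixed settings that the low-charge share rises, then borrow a mobility instrument to confirm compactness.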